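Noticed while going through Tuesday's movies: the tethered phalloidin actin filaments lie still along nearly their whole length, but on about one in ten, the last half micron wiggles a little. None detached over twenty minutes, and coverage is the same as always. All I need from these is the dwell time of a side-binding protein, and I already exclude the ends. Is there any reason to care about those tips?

No, not for what you're measuring. Those tips are almost certainly just the short stretch beyond the last tether, moving thermally, which is normal when attachment points are randomly spaced. With no detachment and your usual coverage, the surface is doing its job.

As long as your end exclusion covers the moving half micron plus a couple of pixels, go ahead and analyze Tuesday's movies as usual.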